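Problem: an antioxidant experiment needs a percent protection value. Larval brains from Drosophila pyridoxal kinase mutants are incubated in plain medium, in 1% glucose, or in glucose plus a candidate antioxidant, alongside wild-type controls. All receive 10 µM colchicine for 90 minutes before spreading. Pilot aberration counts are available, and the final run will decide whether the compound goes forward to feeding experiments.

Check first: Look for anaphases in the glucose-only mutant slides, which anchor the calculation. Around four in ten mitotic cells in that condition retain spindles through colchicine, so this reference may rest on too few metaphases. The pilot counts are still usable.

Remedy: Put 1.7 mM tyrosine (0.31 mg/mL, dissolved in warm saline and cooled before adding serum) in every dish for the whole four hours at 25°C. Add colchicine at 2.5 hours. Expect about half as much resistance. Do not substitute pyridoxal phosphate, which aids arrest but suppresses breakage, leaving less damage for the antioxidant to prevent. Use it at 1 mM only as a separate rescue control.

Calculation: Collect about 800 metaphases from at least eight brains per condition, and find aberrations per 100 metaphases for each brain. Using the mutant group means, percent protection is 100 × (glucose − glucose with antioxidant) / (glucose − plain medium).

Verification: Measure surviving spindles by tubulin staining. Support for tyrosine leaving breakage unchanged is thin, so include glucose-only mutants without it.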